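A condition shared by unlike candidates favours those it suits best. Newborn mouse pituitary cells, for example, form few organoids in the supplement-rich medium perfected for adult cells. Remove several supplements and they greatly outperform adult cells, possibly because they already make some themselves. The apparent limit of the cells belongs to the recipe.

**Exercise**

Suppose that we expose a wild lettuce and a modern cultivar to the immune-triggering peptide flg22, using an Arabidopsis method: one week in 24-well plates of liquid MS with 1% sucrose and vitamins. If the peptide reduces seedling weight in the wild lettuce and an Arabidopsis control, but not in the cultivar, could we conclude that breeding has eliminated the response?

**Solution**

Plants with different histories are meeting one imported formula, so their ranking may reflect how well it fits each. The Arabidopsis medium takes the place of the adult recipe, and sucrose is the supplement under suspicion, because in poppy it can apparently mask inhibition more in some cultivars than in others. Should lettuce behave similarly, we would blame breeding for losing a response that is still there.

The conclusion must wait for a sucrose-free test, since the Arabidopsis control verifies only the peptide. Give both lettuces water or 5 µM flg22 at 0% and 1% sucrose, changing nothing else. Weigh eight or more seedlings per group, repeat, and compare percent inhibition within each medium. If the cultivar responds without sucrose, report the difference as medium-dependent and omit sugar from further assays.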